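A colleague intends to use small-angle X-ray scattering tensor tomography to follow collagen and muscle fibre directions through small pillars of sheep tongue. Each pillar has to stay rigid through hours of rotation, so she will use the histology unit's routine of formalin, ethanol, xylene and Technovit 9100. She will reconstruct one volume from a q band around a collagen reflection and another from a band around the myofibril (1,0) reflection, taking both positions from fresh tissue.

Test the whole preparation with simple scans before booking tomography. From one tongue, prepare an unprocessed piece, a piece withdrawn just before embedding, and a finished pillar. Include visible connective tissue, record a wide q range, and match the planned thickness and exposure.

Both of her bands risk containing no peak. In formalin-fixed bovine muscle, collagen's D-period reflections survive the solvents and disappear on embedding in this resin. The seemingly more delicate myofibril reflections remain, broader and at roughly 1.4 times their original q. The evidence is slim, and her test will show whether tongue follows suit. An empty collagen reconstruction would be no evidence that collagen is absent.

She should inspect summed profiles, try the muscle pair at 1.4 times the fresh positions, and verify a position ratio near √3 before choosing bands.

Because she needs both rigidity and collagen directions, she should also test osmium staining with epoxy, which keeps strong collagen peaks at a period about 3.6% shorter. I would approve tomography only for a medium whose test pillar shows both signals.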